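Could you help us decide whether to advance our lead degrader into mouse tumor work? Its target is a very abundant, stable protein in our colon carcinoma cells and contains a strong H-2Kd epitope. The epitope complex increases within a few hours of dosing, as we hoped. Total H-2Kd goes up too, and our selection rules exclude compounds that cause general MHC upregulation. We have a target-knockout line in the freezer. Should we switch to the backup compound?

Keep the lead for now. Peptides can limit surface class I, so destroying so much antigen could raise H-2Kd through the intended mechanism. Thaw the knockout, give both lines degrader or vehicle, and stain H-2Kd alongside an allotype that does not bind the epitope, such as H-2Ld once you have confirmed this. A rise confined to H-2Kd in target-expressing cells supports advancing. A rise in the knockout indicates a target-independent effect. Report background-subtracted epitope staining without dividing by H-2Kd. Evidence for this effect is limited to one macrophage line, so let these controls decide.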